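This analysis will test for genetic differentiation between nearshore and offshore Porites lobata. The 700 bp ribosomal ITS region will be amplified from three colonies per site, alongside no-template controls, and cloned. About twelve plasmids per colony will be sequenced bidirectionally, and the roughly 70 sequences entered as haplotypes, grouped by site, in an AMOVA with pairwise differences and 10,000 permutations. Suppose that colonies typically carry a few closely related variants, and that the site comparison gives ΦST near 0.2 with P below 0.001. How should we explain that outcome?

I need to work out what is being shuffled in those permutations. There are about 70 sequences, but only six corals. ITS sits in a tandem array whose copies tend to be homogenised within a lineage, and here each colony carries a few closely related variants. Twelve plasmids therefore largely resample one animal's array. Permuting sequences breaks up those colony groups, so the test asks whether sequences are exchangeable, which fails whenever colonies differ, even if habitat is irrelevant.

Could that produce a value as large as 0.2? With three colonies per site, chance differences among colonies do not average out, and roughly a third of the among-colony variance gets assigned to sites. If colony identity accounts for about 60% of sequence variation, I would expect ΦST near 0.2 with no true site effect. That is quite plausible for the pattern described. The problem would be small only if all colonies carried much the same mixture of variants.

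The P value is no reassurance. Six colonies can be divided into two groups of three in only ten distinct ways, so permuting whole colonies cannot give a P below about 0.1, even with perfect separation. I also considered polymerase errors captured by cloning, but these mostly add singletons within colonies and would tend to dilute ΦST.

I would explain the outcome as most likely reflecting differences among individual colonies, made to look like a significant site effect by pseudoreplication. It neither demonstrates nor excludes nearshore and offshore differentiation. I would rerun the AMOVA with sequences nested within colonies and colonies within sites, permuting whole colonies, and report it descriptively. A real test needs more genetically distinct colonies, roughly 15 to 20 per site, ideally typed at multiple single-copy loci or SNPs.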